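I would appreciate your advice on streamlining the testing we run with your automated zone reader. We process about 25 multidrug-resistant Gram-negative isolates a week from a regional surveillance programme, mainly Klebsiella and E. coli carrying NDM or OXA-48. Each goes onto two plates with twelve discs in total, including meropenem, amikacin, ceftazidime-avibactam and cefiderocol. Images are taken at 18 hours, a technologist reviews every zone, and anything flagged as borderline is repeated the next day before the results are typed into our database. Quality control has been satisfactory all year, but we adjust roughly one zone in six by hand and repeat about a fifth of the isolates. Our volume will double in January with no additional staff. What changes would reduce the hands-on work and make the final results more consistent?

The biggest saving is probably to stop repeating borderline results routinely. With satisfactory QC, most will be isolates that really sit near a breakpoint, as NDM producers often do with cefiderocol and OXA-48 producers with meropenem, so another disc settles little.

Check this by sorting your last two months of edits and repeats by drug and counting how many changed the category. Then repeat only for technical faults, such as mixed growth or poor lawns. Record other borderline zones as measured, flag them as uncertain and batch those that matter for MICs, using iron-depleted broth for cefiderocol. Include all cefiderocol-resistant NDM producers and hold them as pending, because discs can falsely call them resistant even below the area of technical uncertainty. How often may depend on your discs and agar, so compare the first batches, and if most NDM isolates need confirming, send them straight to microdilution. Agree this with the programme first, and keep same-day follow-up for results affecting treatment.

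Next, review by exception. Glance at each plate image, but inspect individual zones only when within 2 mm of a breakpoint, showing inner colonies or contradicting the carbapenemase, such as NDM with susceptible ceftazidime-avibactam. Validate the rule on about 100 stored isolates, then audit 5% of accepted results.

If edits cluster on one drug, ask for its edge detection settings to be reviewed. If they cluster by operator or day, standardise suspensions with a densitometer and check for wet plates.

Finally, replace typing with barcodes and a direct export, or a CSV import if an interface can't be ready by January.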